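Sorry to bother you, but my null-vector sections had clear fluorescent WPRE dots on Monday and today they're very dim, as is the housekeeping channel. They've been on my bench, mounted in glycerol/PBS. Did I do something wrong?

It's no bother, and your staining almost certainly worked. Clear dots on Monday followed by dimming in both channels points to fading afterwards. Plain glycerol/PBS has no antifade, and a few days of room light and warmth can cost a lot of signal. It doesn't suggest a problem with your null vector, and any images you took on Monday are still valid.

First, rule out the microscope by reloading Monday's exposure, illumination and filter settings and looking at a slide you know is bright. If that is dim too, the problem is the instrument. Also check whether the mountant has dried back or let air under the coverslip, which happens easily with unsealed glycerol.

If it has, soak the coverslip off gently in PBS and remount in an antifade such as ProLong Gold. Try one slide first, because this improves the optics and protects the remaining signal but won't restore bleached dye. A longer exposure may still show where the vector went, although I wouldn't count dots or compare intensity on faded slides. Check an unused channel too, since autofluorescent granules can pass for dots at high exposure.

For quantification, use Monday's images or stain spare sections, with your comparison groups in the same run. Mount in antifade, let the slides cure overnight in the dark, and then keep them in a closed box at 4°C. Aim to image within a few days, at a similar interval for every group, and find your focus on a neighbouring area so you don't bleach the field you need. If these were your only sections, put them in the fridge in the dark now and ask the kit supplier about reprobing before you remount them.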